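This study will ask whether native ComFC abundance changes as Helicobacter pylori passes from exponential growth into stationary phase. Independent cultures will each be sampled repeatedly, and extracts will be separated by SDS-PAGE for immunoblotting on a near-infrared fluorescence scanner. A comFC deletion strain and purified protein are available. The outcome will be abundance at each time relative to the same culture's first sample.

The primary analysis will use unboiled extracts. Boiling removes the native ComFC immunoblot signal with at least one antibody, although the protein is small, globular and purifies without detergent. The loss arises in sample preparation, so changing the imager is no safeguard. Conventional heating could make an expressed protein appear absent throughout growth.

1. All extracts will be kept cold with protease inhibitors. SDS sample buffer will be added shortly before loading, at the same interval for every sample, because proteases will not be inactivated by heat.
2. The first blot will establish how our antibody behaves. Wild-type and deletion extracts in sample buffer will each be halved, one half will be boiled, and equal amounts will share a gel.
3. The band to be measured will be defined by its absence from the deletion strain. Agreement with predicted mass will not be required, as unheated proteins may run out of position.
4. If heating reduces or abolishes that band, all study samples will remain unboiled. An equal or stronger heated band will lead us to boil them all. This comparison selects a preparation and will not be interpreted as evidence for a mechanism.
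5. If neither preparation yields a specific band, we will record the result as inconclusive. Known amounts of folded, purified ComFC will be added to unboiled deletion extract to estimate the detection limit.
6. Each culture's time series will run on one gel. Background-corrected fluorescence within the linear range will be divided by the lane's total-protein signal, then by the corresponding value for the first sample. Log ratios will be summarised with the culture as the unit of replication.

Samples without a measurable band will be reported as below detection, and ratios will be calculated only between measurable bands from identically prepared samples.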